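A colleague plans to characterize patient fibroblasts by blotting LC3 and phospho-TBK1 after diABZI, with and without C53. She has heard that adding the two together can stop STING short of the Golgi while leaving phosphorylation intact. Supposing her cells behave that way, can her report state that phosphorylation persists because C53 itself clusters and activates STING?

She can offer that as the most plausible cause, but should not assert it. In fibroblasts, combined dosing blocks Golgi arrival and removes lipidation while TBK1 stays phosphorylated, so such blots do not single out the channel. Experience differs among labs, and she should image STING in these patients' cells at her dose, including C53 alone. To ask about the channel, she should try adding C53 after Golgi arrival and before lipidation. For the report, she should write, "The remaining phosphorylation most likely reflects clustering and activation of STING by C53."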